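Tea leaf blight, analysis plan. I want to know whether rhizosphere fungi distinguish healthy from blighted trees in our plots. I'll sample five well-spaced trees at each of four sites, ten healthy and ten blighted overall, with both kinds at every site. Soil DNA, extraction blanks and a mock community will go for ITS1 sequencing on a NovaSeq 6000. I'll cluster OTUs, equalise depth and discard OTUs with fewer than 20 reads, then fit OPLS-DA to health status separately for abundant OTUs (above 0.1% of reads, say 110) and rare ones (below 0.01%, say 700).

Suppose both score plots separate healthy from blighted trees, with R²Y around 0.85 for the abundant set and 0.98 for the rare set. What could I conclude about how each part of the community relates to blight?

If this analysis wrongly linked rare fungi to blight, the blanks and mock community could still look perfect, because neither tests the model fitting. OPLS-DA is given the health labels and searches for a combination of OTUs that reproduces them. The score plot and R²Y describe its success on those same trees.

The scope for chance fitting is very large. Twenty trees provide only 19 independent dimensions after centring, so either 110 or 700 variables can reproduce virtually any labelling. For independent noise variables, a rough estimate of R²Y from just one component is p/(p + n), with p OTUs and n trees. That gives about 0.85 for the abundant set and 0.97 for the rare set, almost exactly the supposed results. Correlation among OTUs would lower these figures, while added orthogonal components would raise them. Rare OTUs found in only one or two trees make memorising individuals especially easy.

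These results would therefore establish neither that either set is associated with blight nor that rare fungi are more closely associated. Shuffled labels would probably give similarly convincing plots, although a real association remains possible. Each model should be tested by leaving out one site at a time, with scaling and component selection done within the training data, and its Q² compared with values from labels permuted within sites. PERMANOVA with the same restricted permutations provides a useful complement. Only if prediction beats chance should the sets be compared, using held-out performance and random subsets of 110 rare OTUs.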